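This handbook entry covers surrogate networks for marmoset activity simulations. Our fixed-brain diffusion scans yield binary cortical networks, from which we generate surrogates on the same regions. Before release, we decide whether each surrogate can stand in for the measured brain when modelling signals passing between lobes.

Short edges underpin clustering, while long edges do more to place hubs. In human networks, the distribution score max(KS) penalizes length-matched rewiring of short edges more, so good scores chiefly certify local structure.

1. Rewire shortest-first and longest-first at matched lengths, tracking max(KS) and degree correlation over about 30 runs, because marmosets may behave differently.
2. Calculate shared/empirical edges per length band, rescaling the human 30 and 90 mm cutoffs, because totals conceal missing long connections.
3. Correlate surrogate and measured degree ranks before release, because matching distributions can hide relocated hubs.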